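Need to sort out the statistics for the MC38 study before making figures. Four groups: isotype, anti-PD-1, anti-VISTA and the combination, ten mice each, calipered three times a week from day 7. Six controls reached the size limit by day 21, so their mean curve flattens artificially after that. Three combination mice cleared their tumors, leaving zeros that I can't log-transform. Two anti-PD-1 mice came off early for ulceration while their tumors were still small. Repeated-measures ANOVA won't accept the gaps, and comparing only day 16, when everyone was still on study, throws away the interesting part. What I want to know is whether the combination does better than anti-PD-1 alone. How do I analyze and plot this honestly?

I'd compare time to a tumor volume threshold, using a log-rank test of combination versus anti-PD-1, with a hazard ratio and confidence interval. Use your protocol's size limit, and disclose that the analysis was chosen afterward.

Censor cleared mice at last follow-up and ulcerated mice at removal. Because ulceration may relate to response, rerun counting those two as events, and report both results. Give clearance counts too, though ten per group leaves little power.

Plot individual growth curves in four panels with identical linear axes, marking removals, alongside Kaplan-Meier curves. Stop any means at day 16.

For a supporting growth comparison, fit a mixed model to cube-root volumes, which accepts zeros and gaps, with random slopes per mouse, and test the treatment-by-time contrast between those two groups.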